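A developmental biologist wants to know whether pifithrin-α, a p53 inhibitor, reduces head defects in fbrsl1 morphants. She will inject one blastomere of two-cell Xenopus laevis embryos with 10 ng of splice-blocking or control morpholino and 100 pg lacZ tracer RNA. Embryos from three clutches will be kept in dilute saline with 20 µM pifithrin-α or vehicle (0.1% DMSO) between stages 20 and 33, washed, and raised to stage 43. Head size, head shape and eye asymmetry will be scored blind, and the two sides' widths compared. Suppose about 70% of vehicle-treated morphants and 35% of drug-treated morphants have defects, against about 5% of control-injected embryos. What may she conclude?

Let's begin with what we are scoring, which is the size and shape of a head and how well its injected side matches the other. Could the treatment improve that score without helping the injected side? DMSO is present in both arms at only 0.1%, so it cannot explain the difference. Pifithrin-α could conceivably shrink the uninjected side and make the head look more symmetrical. But to hide half the defects, it would need a substantial effect on normal tissue, which should appear as small or misshapen heads in drug-treated controls. With control-injected embryos at about 5%, and size and shape scored alongside asymmetry, that is unlikely. If the drug did nothing useful, we would expect about 70% in both morphant groups.

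Next we ask what is being rescued. Morpholinos can activate p53 through sequence-dependent off-target effects that a control morpholino does not reproduce. If Fbrsl1 had no role in head development, an inhibitor relieving that toxicity could still give these numbers. Pifithrin-α also has actions beyond p53, including activation of the aryl hydrocarbon receptor. These possibilities are substantial enough to limit a claim about mechanism, but under either one the drug still reduces defects in the morphants, which is the question she asked.

She may conclude that 20 µM pifithrin-α between stages 20 and 33 roughly halves the frequency of head defects in these morphants, from 70% to 35%. The rescue is partial, since 35% remains well above the 5% background. We can call that consistent with p53 involvement, but it does not establish that loss of Fbrsl1 causes the defects through p53. For that further claim, she would need to tie the phenotype to the gene by RNA rescue or CRISPR disruption, and reproduce the protection with an independent means of blocking p53.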